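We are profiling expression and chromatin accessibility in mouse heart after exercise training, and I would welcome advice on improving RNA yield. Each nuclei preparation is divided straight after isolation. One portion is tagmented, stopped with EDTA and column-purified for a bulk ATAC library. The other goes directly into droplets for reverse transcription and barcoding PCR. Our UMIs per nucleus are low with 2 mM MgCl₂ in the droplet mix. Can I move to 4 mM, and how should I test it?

Yes, and an ordinary magnesium titration judged on the RNA is the right test.

Raising magnesium needs more care when tagmented nuclei themselves enter the RT-PCR droplet. There, leftover Tn5 can apparently resume cutting and free adapters can prime amplification, so the ATAC fraction of reads in peaks drops. That design calls for decoy DNA and an adapter-blocking oligonucleotide. You divide your nuclei before tagmentation, however. Those in the droplets have never met Tn5, and your ATAC material never meets the droplet mix, so neither additive has a job to do.

1. Take the droplet portion of one fresh preparation and divide it among 2, 3 and 4 mM MgCl₂. Calculate these as final concentrations, allowing for dilution by the bead and nuclei streams.
2. Hold nuclei loading, enzymes, primers and PCR cycles constant. Keep the nucleotides fixed too, because they bind magnesium and change how much is available.
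3. Use the same reverse transcription program throughout. A reasonable starting point is 42°C for 90 minutes.
4. Break the emulsions, purify the cDNA and inspect its size distribution. Watch for short products, since extra magnesium can favor primer dimers and nonspecific priming.
5. Sequence the libraries together and downsample them to the same number of reads per nucleus. Compare UMIs, detected genes and the proportion of reads mapping to genes, counting introns because these are nuclei. Make the comparison within cell types as well as overall.
6. Choose the concentration that gives the most complex libraries without a marked rise in artifacts. Confirm it on a second preparation, then use it for trained and sedentary animals alike.

Carry on with the bulk ATAC protocol and its usual quality checks unchanged. If 4 mM gives the best RNA libraries, adopt it.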